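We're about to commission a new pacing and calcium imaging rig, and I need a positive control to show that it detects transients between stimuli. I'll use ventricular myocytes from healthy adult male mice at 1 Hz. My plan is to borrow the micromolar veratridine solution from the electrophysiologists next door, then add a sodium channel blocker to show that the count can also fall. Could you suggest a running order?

Intact mouse myocytes like yours, paced at 1 Hz, need only 20 nmol/L veratridine to produce unpaced transients within minutes. Start there. Higher doses appear to cause irreversible calcium overload, so your neighbors' solution could wreck the cells meant to validate the rig.

Pick cells with an even rhythm and no stray peaks. Acquire at 20 Hz during baseline, veratridine, veratridine with blocker, and finally veratridine alone again. Let each treatment flow for upwards of two minutes, and count peaks unmatched to a stimulus in its last 50 seconds.

Is this sure to work? You can rely on the dose provoking events in this kind of preparation, and on blockers reducing them. The share of cells that respond isn't established, nor is the sensitivity across temperatures and bath calcium levels, so your rig may call for some adjustment. If you want to try the borrowed dose, run it beside 20 nmol/L and vehicle in a few separate cells from the same isolations, for the entire sequence, counting events and hypercontracted cells. Make your standard control a dose that holds events above vehicle and keeps the cells alive.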